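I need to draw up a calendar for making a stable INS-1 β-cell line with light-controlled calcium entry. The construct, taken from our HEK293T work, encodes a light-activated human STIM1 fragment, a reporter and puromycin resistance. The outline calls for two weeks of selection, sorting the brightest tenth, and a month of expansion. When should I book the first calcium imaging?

This outline commits us to maximum expression before testing function, although the introduced protein needs a resident partner. Abundance stops being a guide to activity once that partner runs short. Here the sort enriches for actuator without selecting for its channel, Orai, so I might spend a month expanding our worst responders.

In another β-cell line, HIT-T15, more of this actuator goes with smaller calcium responses, even though it works almost universally in HEK293T. Channel balance probably explains it, and co-expressing matching Orai largely flattens the trend. For INS-1 this is only a suspicion.

Imaging therefore belongs in week one, on transient transfectants. I'll plot baseline calcium and the response near 100 seconds against brightness, from barely positive cells upward. If responses don't decline, the outline stands. If they do, I'll sort a dimmer window, or add human Orai1 to the transcript and verify rescue before expanding anything.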